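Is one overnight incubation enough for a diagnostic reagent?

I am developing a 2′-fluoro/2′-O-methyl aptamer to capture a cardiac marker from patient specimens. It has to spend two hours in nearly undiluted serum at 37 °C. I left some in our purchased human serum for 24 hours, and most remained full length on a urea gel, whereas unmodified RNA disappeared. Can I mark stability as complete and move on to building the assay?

Not yet, because your reagent will meet a different serum in every specimen. The half-life of a heavily modified aptamer can be more than ten times shorter in one human serum than in another, and your bottle could be a mild one. Losing the plain RNA tells you little, since almost any serum destroys it quickly. You need several sera and a durable reference.

1. Collect a minimum of three independent human sera, none heat-inactivated, and use them individually. If animal specimens are planned, add that species as its own test.

2. Buy a clinically validated aptamer of comparable chemistry, such as the pegaptanib oligonucleotide. Give it the same PEG status as yours and, if feasible, the same terminal protection.

3. See which serum digests this reference fastest, and freeze portions for later designs.

4. Set up both aptamers side by side in all sera at 37 °C, at equal concentrations and serum percentages. For time zero, quench before adding aptamer. Withdraw samples at 5, 15 and 30 minutes and at 1, 2, 4, 8 and 24 hours, adjusting until several points surround each half-life.

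5. Measure the full-length fraction on denaturing gels and fit exp(−kt). The half-life is 0.693/k. If over half survives to the end, state a lower bound.

6. List your half-life divided by the reference's for each serum. If both stay intact, ranking them requires a harsher serum.

7. Continue if yours does at least as well in reactive serum and comfortably covers your incubation in ordinary sera. Redesign if it consistently does worse. Repeat borderline results and verify that the survivors capture the marker.

This schedule and rule are provisional, and the frequency of highly reactive sera is not established. For a diagnostic, also check the two-hour loss across more donors, because even a reagent that beats the reference could lose signal in some specimens.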